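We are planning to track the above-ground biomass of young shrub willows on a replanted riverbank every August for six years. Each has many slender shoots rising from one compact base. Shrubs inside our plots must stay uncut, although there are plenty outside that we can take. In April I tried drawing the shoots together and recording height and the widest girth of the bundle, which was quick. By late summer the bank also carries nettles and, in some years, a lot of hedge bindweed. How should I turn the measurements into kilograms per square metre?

Move your tape to the base before the first census. Bindweed twines shoots together and adds its own bulk, so a heavy year could look like willow growth. Unwinding it risks stripping leaves and snapping shoots you meant to follow. Mussels cause the same difficulty in the seaweed Ascophyllum, where the remedy is to measure girth 2–3 cm above the holdfast.

1. Define an individual as all shoots from one base, and measure length, L, to the longest tip.
2. Take circumference, c, around all willow shoots at a fixed low height, passing the tape inside any bindweed stems. Try 2–3 cm above the base, mark the position, and keep tension constant. Note the bindweed cover and leave it in place.
3. Use length alone for plants too small to tape, and just count those of negligible mass.
4. In August, measure about 200 shrubs outside the plots identically, covering the sizes you expect yours to reach. Cut them, remove the bindweed and weigh them.
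5. Fit ln(mass) = a + b ln(L × c), and compare L × c² and length alone. Fit small plants separately on ln(L), and test slopes before combining stretches of bank.
6. Exponentiate the predictions and multiply by exp(s²/2), where s² is the residual variance, to correct bias. Add them up and divide by plot area.

The widest girth may well fit cleaned shrubs better, but that says nothing about whether you can measure it in a tangled August. Accept the extra scatter and put your confidence in plot totals.

I am reasoning by analogy, and even the seaweed evidence is only field experience. Tape a few overgrown spare shrubs before and after clearing them, have a colleague repeat some basal readings, and compare your estimates with harvested quadrats nearby. Wherever shoots reliably stay free, the widest girth remains a reasonable choice.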